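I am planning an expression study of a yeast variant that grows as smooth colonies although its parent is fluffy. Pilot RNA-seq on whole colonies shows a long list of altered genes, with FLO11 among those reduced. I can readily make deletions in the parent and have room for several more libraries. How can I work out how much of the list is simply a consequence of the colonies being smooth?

The natural first move is to delete FLO11 and credit any overlap to smoothness. That can greatly inflate the answer. The deletion changes many transcripts, even those of its upstream regulators TEC1 and MGA1, and your variant could share that response just because its own FLO11 is low.

Make cis3Δ your candidate shape control, and use flo11Δ separately to examine Flo11 loss. Grow two independent isolates of each beside the parent and variant, then sequence them together. Support for cis3Δ comes from one background on rich medium, so confirm that yours turns smooth and retains most FLO11 expression. If it fails, try another structural gene.

Calculate log2 fold changes against the parent and compare their sizes for the variant's strongest responders. Anything caused by smoothness should appear in every equally smooth strain, which makes the quietest mutant your best estimate. That estimate may be very small. Describe changes shared only with flo11Δ as consistent with reduced Flo11, and those unique to the variant as likely other effects of its genotype.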